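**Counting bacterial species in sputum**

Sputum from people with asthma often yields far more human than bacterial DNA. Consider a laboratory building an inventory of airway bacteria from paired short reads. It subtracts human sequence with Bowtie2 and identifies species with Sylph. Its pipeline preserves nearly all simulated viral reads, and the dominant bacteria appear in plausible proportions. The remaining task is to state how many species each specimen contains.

A species count depends partly on how strictly host reads are subtracted. In nasal material, very-sensitive-local alignment of unpaired mates can leave only about a third of the species seen after default cleaning. The size of the effect in sputum is uncertain and must be measured.

The laboratory's checks cannot supply that measurement. Simulated viruses do not represent bacteria near the detection limit, and those bacteria can vanish while the dominant proportions hardly shift.

Prepare two read sets from each specimen using T2T-CHM13 as the reference. Use default end-to-end alignment for one and `--very-sensitive-local`, with mates treated independently, for the other. Discard a pair whenever either mate is removed. After identical profiling, compute:

Fractional richness loss = 1 − (sensitive count / default count).

Falling Shannon diversity with rising evenness is consistent with the loss of rare species. Short local matches may have captured true bacterial reads, or the filter may have eliminated human reads behind false calls. Because the balance is unresolved, present both inventories and compare only specimens filtered alike.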